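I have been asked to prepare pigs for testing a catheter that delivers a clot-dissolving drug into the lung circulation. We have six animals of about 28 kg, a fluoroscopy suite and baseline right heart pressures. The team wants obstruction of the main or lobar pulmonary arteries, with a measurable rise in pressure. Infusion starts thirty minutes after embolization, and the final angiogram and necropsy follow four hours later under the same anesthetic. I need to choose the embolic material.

Autologous clot is the usual choice, so is there any reason to avoid it? It disappoints when the obstruction must last for weeks, because the pig dissolves it and pressure drifts back down. For severe chronic disease, I would turn to repeated sessions with 15 cm silk strands, which form persistent proximal plugs.

Our experiment ends the same day, though, so the animals will have little time to clear their emboli. The drug also needs real thrombus to act on, and it cannot dissolve silk. Ordinary clot is right.

I will draw each pig's blood before giving any heparin, let it clot in sterile tubing for a fixed time, and inject measured portions through a large venous sheath. Between portions I will check pulmonary pressure, systemic pressure and cardiac output, stopping once angiography shows the intended obstruction, or earlier if the circulation falters. I will repeat the readings just before infusion so that each animal has its own embolized baseline.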